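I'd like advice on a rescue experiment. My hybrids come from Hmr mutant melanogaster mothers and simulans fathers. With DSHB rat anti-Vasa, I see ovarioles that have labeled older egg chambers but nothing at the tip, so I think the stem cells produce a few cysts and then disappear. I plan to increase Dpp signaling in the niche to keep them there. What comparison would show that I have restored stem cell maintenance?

First establish that the stem cells are gone. An ovariole with a continuous germline can give exactly your picture. That antibody is blind to simulans Vasa, and hybrids may not show melanogaster Vasa until after stage 3. You could be trying to rescue cells that are still present, and a successful rescue could be equally invisible.

Begin by finding an anti-Vasa that labels germaria in pure simulans as well as pure melanogaster. A rabbit polyclonal at 1:500, following 30 minutes in 3.7% formaldehyde, is a reasonable first attempt, but test your particular serum. Establish acquisition settings on hybrid tips, allowing for low signal. A whole-ovary Western cannot substitute for this, since older chambers can supply the band.

Next, apply both antibodies to unmanipulated hybrids. Of the germaria that the cross-reactive antibody labels, count the fraction your monoclonal fails to label. That tells you how misleading the original stain was. The delay is known only qualitatively, from young females of one cross, so check every genotype and age you will compare. If your manipulation merely brought melanogaster Vasa on earlier, the monoclonal would make it look like a rescue.

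Then examine the tips with alpha-spectrin and the somatic marker Traffic jam. Empty germaria should lack both spectrosomes and fusomes. A stem cell must have a round spectrosome and occupy the niche. Cystoblasts also have spectrosomes, and differentiating cysts can reach the tip, so neither criterion suffices alone.

For each female, calculate occupied germaria over all germaria scored, and separately the fraction with stem cells. Use one ovary selection rule throughout, and report it with the antibody. Your current images support only the absence of detectable melanogaster Vasa.

Real depletion is likely too. If the stem cell fraction falls with age under the new staining, proceed with Dpp and ask whether it slows that decline relative to matched hybrid controls.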